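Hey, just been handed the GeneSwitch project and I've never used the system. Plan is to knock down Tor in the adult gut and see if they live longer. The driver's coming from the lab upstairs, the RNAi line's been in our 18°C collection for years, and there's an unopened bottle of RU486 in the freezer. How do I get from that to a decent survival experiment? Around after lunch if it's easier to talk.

Start by checking both lines and piloting the knockdown, then allow about four months for the lifespan itself.

- Expand the RNAi line at 25°C and confirm it by PCR, as old stocks can be contaminated. Ask upstairs which driver it is, since TIGS-2 and 5966 cover different cells.
- Cross the driver to UAS-GFP to check gut expression and leakiness. Test Tor knockdown by qPCR on dissected guts after a week on drug.
- Dissolve RU486 at 20 mM (8.6 mg/ml) in ethanol. Add 10 ml per litre of food cooled below 60°C for 200 µM, with equal ethanol in controls. Pilot 50 and 100 µM too. It's a reproductive hazard, so wear gloves and weigh it in a hood.
- Cross driver virgins to RNAi males and rear at controlled density without drug. Let the offspring mate for two days, then split siblings between drug and vehicle.
- Use about 150 flies per condition, 15 per vial, flipping and scoring three times weekly. Prioritise females, which usually respond more to gut interventions.
- Include the driver crossed to the RNAi background strain, with and without drug, to catch effects of RU486 itself.

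If knockdown is weak, try an independent hairpin or dominant-negative Tor. After lunch works, so bring both genotypes and we can sketch the crosses.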